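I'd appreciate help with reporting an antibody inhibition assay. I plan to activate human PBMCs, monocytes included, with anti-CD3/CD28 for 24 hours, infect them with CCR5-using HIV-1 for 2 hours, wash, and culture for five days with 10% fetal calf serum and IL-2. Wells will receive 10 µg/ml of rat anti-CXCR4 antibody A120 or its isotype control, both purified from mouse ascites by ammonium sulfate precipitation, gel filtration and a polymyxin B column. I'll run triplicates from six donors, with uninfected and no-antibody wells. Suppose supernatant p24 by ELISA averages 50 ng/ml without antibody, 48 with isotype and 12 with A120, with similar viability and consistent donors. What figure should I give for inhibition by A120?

My starting point is that the ELISA measures capsid protein, so I need to ask what else could lower it fourfold. Since this virus uses CCR5, I first wonder about endotoxin, which can make monocytes release CCR5-blocking chemokines. However, both antibodies went through the same purification, including polymyxin B. If A120 did nothing and that process left active contaminants, I would expect both to suppress p24, yet the isotype gives 48 against 50 ng/ml. Endotoxin would have to survive selectively in the A120 batch. That is possible, and an endotoxin assay would check it, but I think it unlikely.

Could A120 hide p24 or simply remove the cells producing it? An anti-CXCR4 antibody has no evident reason to bind capsid or the assay antibodies, and similar viability argues against enough killing to explain this drop. Nor is the receptor mismatch disqualifying, because engaging CXCR4 could alter chemokine release or CCR5 availability indirectly.

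I would report 75% inhibition of day-five p24 production at 10 µg/ml relative to isotype, calculated as 100 × (1 − 12/48). The figure against no antibody is 76%. I would calculate it for each donor and give the mean and confidence interval across the six, without claiming direct entry blockade.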